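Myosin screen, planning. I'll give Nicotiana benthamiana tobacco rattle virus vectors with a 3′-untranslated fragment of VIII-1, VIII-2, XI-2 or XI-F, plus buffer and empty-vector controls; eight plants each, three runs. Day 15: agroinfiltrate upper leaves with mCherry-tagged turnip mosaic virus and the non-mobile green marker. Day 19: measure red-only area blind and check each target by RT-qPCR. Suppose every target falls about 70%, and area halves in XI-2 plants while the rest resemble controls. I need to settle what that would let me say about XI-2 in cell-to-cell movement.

Attribution depends on whether the XI-2 fragment could also silence another myosin. That would need stretches of roughly 21 nucleotides or more of near-perfect identity. Myosin paralogues share such stretches mainly in their coding regions, especially the motor domain, whereas their 3′ untranslated regions diverge, so my choice of fragment makes this unlikely. A near-identical XI-2 homeologue would probably be silenced too, but that would still implicate XI-2.

The empty vector accounts for tobacco rattle virus infection. The other three constructs give similar knockdown without changing area, so the effect is not a general response to silencing a myosin, although their remaining 30% of transcript means I cannot exclude roles for those genes. The green marker identifies the initially transformed cells, so red-only area measures spread beyond them.

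If the halving holds across all three runs, I can say that XI-2 is needed for efficient cell-to-cell spread of turnip mosaic virus in N. benthamiana, and is the only one of the four to show that requirement at this level of knockdown.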